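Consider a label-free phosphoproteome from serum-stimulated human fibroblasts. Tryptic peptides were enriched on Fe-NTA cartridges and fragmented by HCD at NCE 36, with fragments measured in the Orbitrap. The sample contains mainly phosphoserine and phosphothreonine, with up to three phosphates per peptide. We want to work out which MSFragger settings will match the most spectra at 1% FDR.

NCE 36 is high enough to strip most phosphates. A precursor therefore weighs its bare sequence plus n × 79.96633, while its fragments mostly appear unmodified or, after losing phosphoric acid, shifted by 79.96633 − 97.97689 = −18.01056.

It follows that phosphate belongs in labile mode, as S/T/Y mass offsets for n = 0 to 3, with that fragment remainder and delta mass localization enabled. Variable phosphate predicts intact fragments that are now scarce, so remove it entirely, even for multiply phosphorylated peptides. Expect about a seventh more matches than from combining both representations.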